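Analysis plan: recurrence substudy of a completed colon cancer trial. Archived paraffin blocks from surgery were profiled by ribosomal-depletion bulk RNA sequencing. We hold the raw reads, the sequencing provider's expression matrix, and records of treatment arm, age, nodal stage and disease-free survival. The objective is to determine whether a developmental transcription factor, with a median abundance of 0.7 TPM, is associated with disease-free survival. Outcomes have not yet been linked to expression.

Expression sources. The provider's matrix is designated primary. We will also requantify the reads with a different pipeline and annotation. At this abundance, read assignment may substantially change patient rankings, an uncertainty that one model's confidence interval would not show.

Agreement. Analyses will include only participants with both values from the same block. We will report Spearman and Pearson correlations and concordance about the median, against a chance level of 50%. Evidence for such disagreement is limited, so its extent in this material must be measured.

Models. Log expression from each source will be centered and divided by its standard deviation within these participants. Each will enter a Cox model adjusted for arm, age and nodal stage. Any covariate violating proportional hazards will become a stratum in both models.

Interpretation. Both hazard ratios will appear with intervals and software versions. Similar direction and size will be described as robust to the processing tested. Differing conclusions will be called processing-sensitive, with the primary estimate retained. Significance in only one model will not establish that the estimates differ, and agreement will not count as independent replication.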